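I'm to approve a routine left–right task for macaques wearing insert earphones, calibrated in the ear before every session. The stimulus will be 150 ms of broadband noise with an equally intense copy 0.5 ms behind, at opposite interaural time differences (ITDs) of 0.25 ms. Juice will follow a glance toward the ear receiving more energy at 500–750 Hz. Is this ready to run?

Earphone fit is the obvious concern, but calibration each session covers it. What bothers me is that a slice of an averaged spectrum stands in for a whole percept. When a signal interferes with itself, neighboring slices can point opposite ways, and the average conceals brief cues that a brain may favor.

The rewarded side here is the lagging one, because the other ear has a notch near 670 Hz. Around 1.3 kHz, though, the imbalance reverses. Humans follow the lag when level differences agree across frequency, with delay equal to ITD. When they alternate like this, humans mostly choose the lead. The overlap itself contributes despite its neutral long-term phase, probably because ITDs during rising within-band envelopes get extra weight.

For macaques I can only suspect the same. If it holds, we'd withhold juice for honest reports, and then diagnose poor localization or train in an arbitrary rule.

I'll hold off approving it. We should train on single noises, then insert the pairs as occasional probes, rewarded whichever way the animal looks. I'll include delays of 0.25 and 0.5 ms, with each side leading equally often. If the animals hear as we do, they should choose the lag at the shorter delay and the lead at the longer. Their choices will set the reward rule.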